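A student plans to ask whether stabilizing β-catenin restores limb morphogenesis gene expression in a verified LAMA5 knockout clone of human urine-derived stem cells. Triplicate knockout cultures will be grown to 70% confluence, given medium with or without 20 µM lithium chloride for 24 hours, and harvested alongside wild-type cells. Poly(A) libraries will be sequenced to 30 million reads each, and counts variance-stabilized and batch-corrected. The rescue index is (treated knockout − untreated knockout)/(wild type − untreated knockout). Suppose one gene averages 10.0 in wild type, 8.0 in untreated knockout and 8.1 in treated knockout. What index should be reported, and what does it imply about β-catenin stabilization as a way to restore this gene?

Let's start with the arithmetic: (8.1 − 8.0)/(10.0 − 8.0) gives 0.05. Before we interpret that, we need to know whether the treatment would have stabilized β-catenin at all.

Lithium became a standard Wnt mimic in embryos and responsive cell lines. It relies on GSK3 actively marking β-catenin for destruction, and on TCF/LEF factors being available to use whatever accumulates. Could our cells lack those properties? Losing laminin α5 may alter adhesion and Wnt signalling, but it removes none of that machinery, so we have little reason to expect them to be unresponsive.

The method also relies on enough lithium reaching the enzyme. Lithium competes weakly with magnesium, inhibiting GSK3 by half at roughly 1 to 2 mM, and cultures usually receive 10 to 20 mM. Our dose is 20 µM, or 0.02 mM. Even if it equilibrates fully across the membrane, we get roughly 1 to 2% inhibition. These cells would need to be around a hundred times more sensitive than usual, and they have the same human enzyme and presumably ordinary magnesium levels. The treated knockout is therefore effectively untreated, and a difference of 0.1 is most plausibly noise.

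We should report an index of 0.05 on the variance-stabilized scale, described as no evident rescue by 20 µM LiCl. It tells us nothing about whether β-catenin stabilization can restore this gene, because stabilization almost certainly did not occur. The student should check for a µM/mM slip, then pilot about 5 to 20 mM LiCl with matched NaCl controls and a viability check, ideally alongside a few micromolar CHIR99021. Once β-catenin accumulation and AXIN2 induction are confirmed in the knockout, the sequencing can answer the question.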